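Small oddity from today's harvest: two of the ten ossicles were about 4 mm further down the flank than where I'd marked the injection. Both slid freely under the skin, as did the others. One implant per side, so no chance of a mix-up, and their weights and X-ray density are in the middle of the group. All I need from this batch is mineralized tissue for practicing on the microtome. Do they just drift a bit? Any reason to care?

Yes, they drift a bit, and there's no reason to care for this batch. The space under mouse skin is loose, so an injected gel can spread or shift before it sets and becomes encapsulated. The skin also slides over the body wall, so the mark itself can easily end up 4 mm from the implant. Freely mobile ossicles with ordinary weights and density are fine to use with the other eight.

For paraffin practice, fix them in 10% neutral buffered formalin for about 24 hours, then decalcify in 10 to 14% EDTA at pH 7.4 with rocking. Allow one to two weeks, changing the solution every two or three days, and use your X-ray to confirm the mineral has gone. Start cutting at 5 µm, and chill the faced block on wet ice if it chatters.

If you're practicing undecalcified sections, skip the EDTA, embed in methyl methacrylate and use a tungsten carbide knife.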